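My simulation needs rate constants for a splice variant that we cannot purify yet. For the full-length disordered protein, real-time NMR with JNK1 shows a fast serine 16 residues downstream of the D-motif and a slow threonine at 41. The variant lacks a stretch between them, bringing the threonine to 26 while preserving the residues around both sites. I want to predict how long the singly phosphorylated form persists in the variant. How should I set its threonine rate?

The usual approach scales the rate by tether length, but that wrongly credits distance for a difference mostly due to local sequence. JNK1 favours serine over threonine, flanks can outweigh that preference, and spacing matters little roughly 13 to 43 residues downstream. Position would matter greatly if the site moved upstream, where reaction is strongly suppressed. Your variant preserves acceptors, flanks and orientation, so start with both rates unchanged and expect a similarly persistent intermediate. Other groups' results are mixed, so verify this by NMR on a short fragment carrying the deletion.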